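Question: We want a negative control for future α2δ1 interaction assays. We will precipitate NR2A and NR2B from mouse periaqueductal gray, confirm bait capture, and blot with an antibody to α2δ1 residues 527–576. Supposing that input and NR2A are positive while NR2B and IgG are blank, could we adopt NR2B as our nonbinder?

Best answer: That blank would rest on a single epitope, and an epitope can be available in one population of molecules yet concealed in another. In fixed brain, staining for the reporter GFP can light up neurons but barely show astrocytes that also contain it, probably because fixation masks antibody sites.

Your NR2A lane offers the same false comfort as those neurons, and you could end up adopting a real partner as your negative control.

So no. On limited evidence, this internal antibody can miss NR2B-bound α2δ1 while detecting the input and NR2A-bound pools, possibly because their sugars differ. Split each reduced eluate among replicate blots with input and IgG lanes, and probe the α2 N terminus and δ1. Accept NR2B as a control only if it is well captured and every probe stays at background.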